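Anyone growing the yeast Pichia with ammonia for pH control would assume that nitrogen is taken care of. Yet in diluted salts medium, its secreted protein can suddenly be destroyed. Dilution shrinks the ammonium reserve, and the starved cells probably release proteases. Adding ammonium chloride beforehand protects the product. So a culture can have ample fuel and still lack a building material.

Now let's change organisms.

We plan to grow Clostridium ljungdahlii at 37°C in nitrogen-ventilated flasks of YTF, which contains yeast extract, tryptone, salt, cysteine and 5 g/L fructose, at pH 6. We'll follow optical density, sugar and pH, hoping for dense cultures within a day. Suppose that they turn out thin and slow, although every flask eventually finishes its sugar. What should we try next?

Notice that we weigh out the fuel and trust the other ingredients to bring everything else. Whichever necessity runs out first will cap growth. The yeast grower trusted the pH controller for nitrogen, and we are trusting extracts for metals. Our cells will look feebler than they are, and the falling pH will offer a convenient culprit.

The analogy can't name the nutrient, but here it is known: YTF is short of iron for this organism. Starved of it, cells keep consuming fructose while building little. So split one preculture between plain flasks and flasks with 20 µM iron(II), which is 5.6 mg/L ferrous sulfate heptahydrate. Expect about two-thirds more biomass in half the time, and confirm that sugar consumption now accelerates until the fructose is gone.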